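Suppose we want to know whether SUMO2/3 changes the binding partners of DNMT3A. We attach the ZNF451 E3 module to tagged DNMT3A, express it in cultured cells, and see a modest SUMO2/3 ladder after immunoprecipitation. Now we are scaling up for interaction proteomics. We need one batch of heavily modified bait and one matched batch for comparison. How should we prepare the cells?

You may be tempted to protect that ladder with MG132. Leave it out. Blocking the proteasome can weaken modification by this module, probably by stranding SUMO2/3 on other proteins, so you could miss SUMO-dependent partners. For the comparison bait, disable both of the module's SUMO-interacting motifs, since disabling one can leave activity in cells and blur your contrast. Results with MG132 vary between labs, so before scaling up, immunoprecipitate from treated and untreated wells and divide SUMO2/3 signal by tag signal. Only a clear increase justifies the drug.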